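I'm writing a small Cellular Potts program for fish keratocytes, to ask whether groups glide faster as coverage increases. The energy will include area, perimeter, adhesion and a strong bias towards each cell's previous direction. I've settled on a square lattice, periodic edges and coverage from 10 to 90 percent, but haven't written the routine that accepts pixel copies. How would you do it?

The standard Metropolis rule would make every property of your cells negotiable. Whenever structure is maintained only by energy costs, a sufficiently strong drive can outbid them, and the system may reach states its author never imagined.

Your drive is the directional bias, and the property at risk is being one connected cell. Detached pixels cost some perimeter, but they aren't forbidden. At high coverage a keratocyte might advance by sending bits of itself through the cell ahead, which would look like cooperative acceleration. This probably explains why persistent Potts cells in Morpheus can get faster with density, but slower when connectivity is imposed. I can't say how far it will affect your code.

Put a switchable connectivity test before the energy calculation, rejecting copies that would leave a cell in separate pieces. Write an independent component counter too, one that recognises a cell straddling a periodic edge as whole.

Run the full coverage series with the switch off and on, holding everything else fixed, and compare fragmented fraction, speed and persistence time. With it on, confirm that a lone keratocyte still glides properly, retuning if necessary, and repeat over plausible biases and contact energies. Distrust acceleration that brings no added persistence, and look for a biological explanation only if it remains when the cells are unbroken.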